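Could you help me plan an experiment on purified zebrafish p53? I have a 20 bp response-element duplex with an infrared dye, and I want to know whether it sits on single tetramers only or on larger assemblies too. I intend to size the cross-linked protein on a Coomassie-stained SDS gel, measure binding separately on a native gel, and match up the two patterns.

Matching bands between those gels is uncertain, and one gel may give you both answers. With human and mouse p53, short duplexes accompany mildly fixed tetramers and their multiples through cold SDS-PAGE, although glutaraldehyde reacts poorly with duplex DNA. For zebrafish p53, test retention first.

1. Combine up to 2.5 µg protein and up to 250 ng duplex in 50 µl. Also prepare probe alone, protein alone, and a non-binding protein with probe.
2. Give all four tubes 5 minutes on ice and 15 minutes at 25°C.
3. Add 5 µl fresh 0.25% glutaraldehyde to each and leave for 20 minutes at 25°C.
4. Load unheated, with equal time in SDS, on a 4–12% MOPS SDS gel. Run at 4°C and 150 V for about 3.5 hours.
5. Scan the dye before staining for protein.

If you see no oligomers, adjust the fixation. If they carry no more dye than the controls, use a native shift, since the DNA may have escaped or never bound. If they carry more, read apparent size and retained DNA together from this gel.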